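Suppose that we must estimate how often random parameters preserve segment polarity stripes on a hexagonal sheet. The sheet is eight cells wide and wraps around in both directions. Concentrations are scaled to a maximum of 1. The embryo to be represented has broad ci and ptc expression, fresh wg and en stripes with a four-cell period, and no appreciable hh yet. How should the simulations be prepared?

Edge effects can be dismissed, because the sheet wraps around on a whole number of repeats. Less conspicuous is that the pattern is laid over an existing background. Entering only the pattern forces a model to rebuild that background as it runs, and the temporary imbalance can tip bistable cells irreversibly.

In this case the background supplies CN, the brake on en. Without it, WG can recruit additional en cells, and the estimate comes out about sixfold lower, depending on the model. Failure to reach the pattern is then mistaken for inability to hold it.

The background must therefore be computed afresh for each parameter set. Write the single-cell equations for ci, CI, CN, ptc and PTC with EN and HH absent, and solve for their steady state. Because they can oscillate, use a root finder, and vary the guess to check uniqueness. Give these values to every cell outside the en stripes. Finally, set wg and WG to 1 in one column of each repeat, set en and EN to 1 in the column just posterior, and leave all remaining entries at zero.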